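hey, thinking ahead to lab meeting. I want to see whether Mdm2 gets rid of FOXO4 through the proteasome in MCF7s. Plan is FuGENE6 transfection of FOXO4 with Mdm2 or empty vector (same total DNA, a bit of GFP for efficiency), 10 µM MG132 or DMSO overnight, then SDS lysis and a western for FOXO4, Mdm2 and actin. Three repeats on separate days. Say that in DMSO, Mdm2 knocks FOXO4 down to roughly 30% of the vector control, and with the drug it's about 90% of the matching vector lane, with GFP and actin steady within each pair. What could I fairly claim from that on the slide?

I'd start with the comparison within each pair. Mdm2 removes about 70% of the FOXO4 signal in DMSO and only about 10% in MG132, so most of its effect disappears with the drug. Using the matching vector lane accounts for a general rise in FOXO4 under MG132. Steady GFP and actin argue against differences in transfection, general expression or loading, and SDS lysis makes it unlikely that FOXO4 has simply moved into a discarded pellet.

Could the MG132 have failed to inhibit the proteasome? That would matter if FOXO4 stayed low in both conditions, but an inactive drug wouldn't move the ratio from 30% to 90%. Overnight at 10 µM is ample exposure for MCF7 cells, and incomplete inhibition would only understate the rescue. Mdm2 is itself short-lived, so I'd also expect its band to build up, giving you a check on the same blot.

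I also wonder about the long treatment, because MG132 stresses cells and can inhibit calpains and cathepsins. To mislead you, those effects would have to erase nearly all of an Mdm2-specific loss while GFP and actin stayed matched. Proteasome inhibition is the much simpler explanation, particularly with a ubiquitin ligase driving the loss. A shorter treatment with bortezomib or epoxomicin would be a reasonable follow-up, but I wouldn't hold the slide for it.

I'd write, "Mdm2 overexpression lowers transfected FOXO4 in MCF7 cells, and MG132 largely prevents this, supporting proteasome-dependent degradation." I'd show the blot with the 30% and 90% values, each normalized to its own vector control. If someone asks whether Mdm2 ubiquitinates FOXO4 directly, or does this at endogenous levels, those are the next experiments.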